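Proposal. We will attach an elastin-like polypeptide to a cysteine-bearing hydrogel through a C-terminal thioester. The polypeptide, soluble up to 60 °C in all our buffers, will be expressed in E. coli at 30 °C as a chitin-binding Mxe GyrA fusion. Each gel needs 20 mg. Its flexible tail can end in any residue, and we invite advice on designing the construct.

Review. Aggregation is the customary concern with elastin-like materials, but you will work far below 60 °C.

I would think instead about the hours that a self-cleaving precursor spends waiting to be collected. Whatever makes a bond easy to break on demand can make it break unprompted, so the most responsive design may deliver less product.

Here the tail's last residue influences that responsiveness. Cleavage tables will steer you to Lys, Arg or Gln, yet at 25–37 °C these can lose 40–50% of the fusion to hydrolysis inside the cell. Polymer released that way cannot couple to your gel.

I recommend ending in Gly, despite its reputation for poor thiolysis. In flexible linkers it can hold losses below about 10% and still release plenty of thioester. Laboratories report mixed results, and for your polymer the benefit is only a suspicion, so clone a backup junction too. Express both for six hours at 25 °C, and compare fusion and free intein on a thiol-free gel, correcting for mass. Repeat at 30 °C if you keep that temperature. Then bind to chitin without thiols, cleave with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature, and examine the beads for uncleaved fusion.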